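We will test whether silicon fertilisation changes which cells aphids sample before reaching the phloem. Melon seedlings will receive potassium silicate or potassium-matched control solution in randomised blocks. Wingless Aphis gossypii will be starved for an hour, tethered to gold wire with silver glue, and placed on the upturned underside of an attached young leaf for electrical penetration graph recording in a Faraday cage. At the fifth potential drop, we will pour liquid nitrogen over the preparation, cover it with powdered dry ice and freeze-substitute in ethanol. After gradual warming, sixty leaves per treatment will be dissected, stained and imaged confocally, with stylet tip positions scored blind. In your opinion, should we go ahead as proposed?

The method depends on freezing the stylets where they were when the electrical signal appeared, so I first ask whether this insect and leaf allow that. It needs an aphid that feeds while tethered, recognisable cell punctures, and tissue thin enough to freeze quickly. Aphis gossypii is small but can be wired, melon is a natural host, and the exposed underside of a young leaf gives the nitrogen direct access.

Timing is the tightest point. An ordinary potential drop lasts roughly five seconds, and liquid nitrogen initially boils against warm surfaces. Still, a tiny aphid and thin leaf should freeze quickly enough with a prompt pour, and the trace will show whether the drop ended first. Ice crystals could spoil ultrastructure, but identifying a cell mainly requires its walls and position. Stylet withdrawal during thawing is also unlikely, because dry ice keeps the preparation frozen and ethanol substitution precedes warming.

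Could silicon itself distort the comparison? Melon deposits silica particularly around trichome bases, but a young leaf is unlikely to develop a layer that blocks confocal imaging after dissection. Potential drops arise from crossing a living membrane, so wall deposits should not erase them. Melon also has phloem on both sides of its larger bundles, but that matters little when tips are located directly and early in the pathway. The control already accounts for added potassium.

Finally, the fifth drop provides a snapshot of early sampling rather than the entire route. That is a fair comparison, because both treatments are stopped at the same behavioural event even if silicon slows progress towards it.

So far, though, I have treated the nitrogen only as a source of cold. What else happens when it lands? It is a moving liquid that boils violently, and the aphid lies directly in its path, held to the leaf only by its feet and very fine mouthparts. The wire gives the flow something more to pull on. The push begins on contact, whereas freezing takes a moment, so there is a real risk that the insect is knocked away and its stylets drawn out. Careful substitution and blind scoring cannot recover a tip that has left the tissue, and many of the sixty leaves could yield nothing.

The stream need not touch the insect at all. A young melon leaf should be thin enough to freeze promptly from the other side, with the blade acting as a shield.

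I would go ahead only with that change. Let the aphid grip, gently rotate leaf and tether together so that it hangs underneath, and at the fifth drop pour onto the opposite face while still recording. Since shielding may not save every preparation, I would first run a small pilot and set the number of freezes from the fraction with visible stylet tips.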